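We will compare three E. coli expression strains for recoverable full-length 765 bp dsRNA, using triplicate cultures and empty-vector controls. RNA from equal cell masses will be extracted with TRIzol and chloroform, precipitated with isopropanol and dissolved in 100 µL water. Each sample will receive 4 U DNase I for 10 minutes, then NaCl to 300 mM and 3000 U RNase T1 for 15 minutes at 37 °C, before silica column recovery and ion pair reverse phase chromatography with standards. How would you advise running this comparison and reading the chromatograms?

The 3000 U of RNase T1 raises the question of whether the product will be digested too. However, T1 cuts after unpaired guanosines, and in 300 mM NaCl at 37 °C a 765 bp duplex stays firmly paired. It should remove host RNA and trim single-stranded tails while leaving the duplex intact, so run the comparison as planned.

Identify the product as the peak eluting at the expected position against the standards and absent from empty-vector controls. Keep the chromatography non-denaturing and column loads within capacity. Integrate that peak at 260 nm, excluding early digestion fragments, convert area to mass, and rank strains by mean yield per cell mass, showing the triplicate spread.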